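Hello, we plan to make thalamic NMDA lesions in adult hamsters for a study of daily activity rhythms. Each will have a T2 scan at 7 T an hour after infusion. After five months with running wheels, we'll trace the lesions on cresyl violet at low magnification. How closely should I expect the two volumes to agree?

Your methods each register a different response to injury, at very different times. Such responses spread and fade on their own schedules, so neither outline need match the lost neurons.

I'd suspect a far larger volume on the scan. In rats, one-hour oedema can cover about five times the final lesion. Cresyl violet, which also stains glia, can yield half the lesion or less, especially after months, probably because gliosis recedes. You could mistake that gap for recovery.

Results vary among labs, and hamsters need their own check. Run a pilot with vehicle controls, adding NeuN on adjacent sections. See whether early brightness is strong after successful infusions and nearly absent otherwise, as it can be in rats. If so, use the scan to reject failures, and report the neuron-free volume from NeuN as your lesion size.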